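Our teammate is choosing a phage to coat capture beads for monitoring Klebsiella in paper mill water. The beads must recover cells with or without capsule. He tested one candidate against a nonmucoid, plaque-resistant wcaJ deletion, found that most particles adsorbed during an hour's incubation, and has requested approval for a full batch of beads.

The order should wait, because his test strain may carry enough high-molecular-weight polysaccharide to bind phage despite its appearance. Beads validated on it could miss truly bare cells. He should assay additional capsule mutants alongside it and the parent, after both 10 and 60 minutes, and view cell-matched extracts on an alcian blue gel. Approve the phage if it also binds mutants with no detectable polymer. Reconsider if attachment tracks the large material. Such retention is not a universal finding, which is why he needs to look directly.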